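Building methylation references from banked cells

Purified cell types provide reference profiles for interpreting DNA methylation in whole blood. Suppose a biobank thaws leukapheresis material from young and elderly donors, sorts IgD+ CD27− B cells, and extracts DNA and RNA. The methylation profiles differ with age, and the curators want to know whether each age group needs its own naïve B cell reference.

Sequence each donor's B cell receptors first, and compare mutation counts between age groups. Naïve receptors are essentially unmutated, whereas remeasuring IgD and CD27 cannot expose memory cells sharing that phenotype. Gates drawn computationally on CITE-seq protein counts can admit nearly one-third memory cells, depending on disease, although fluorescence sorting seems far cleaner for unexplained reasons. Reports conflict, so test your material. Reserve additional CD20, CD21 and CD24 gates for proven contamination: they sacrifice cells, have only computational support and leave disease confounding in place.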